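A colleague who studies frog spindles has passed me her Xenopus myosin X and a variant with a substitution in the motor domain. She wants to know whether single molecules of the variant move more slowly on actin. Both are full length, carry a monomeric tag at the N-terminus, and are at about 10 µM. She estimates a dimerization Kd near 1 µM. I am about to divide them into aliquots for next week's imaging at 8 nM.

These must be aliquoted undiluted. Ready-to-use nanomolar tubes would be convenient, but would give the chains time to separate. With her Kd, about 80% are paired now, compared with under 2% once equilibrated at 8 nM.

That second figure is no reason to send her back to make zipper fusions. It describes where the sample ends up, and getting there takes a time of order 1/k_off, which I cannot reliably extract from Kd. Full-length myosin X can give plenty of runs just after dilution, with no cargo added, because even an autoinhibited population can contain enough active molecules.

For each movie, I will ready the slide, take concentrated protein down to 8 nM, and flow it in immediately. Both proteins will get the same delay.

I cannot promise that frog dimers outlast loading, and slow separation is itself an inference. I will therefore start with wild type, logging runs per micron of actin per minute in unbleached areas as time passes, alongside a deliberately aged dilution. Then I will compare speeds within the window that gives runs.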